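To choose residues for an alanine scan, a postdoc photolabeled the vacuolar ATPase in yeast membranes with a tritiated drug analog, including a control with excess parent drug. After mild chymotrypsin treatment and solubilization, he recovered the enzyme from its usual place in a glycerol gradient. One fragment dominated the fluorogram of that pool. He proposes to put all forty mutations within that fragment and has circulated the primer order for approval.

The order should wait, because the strongest band in the pool may not be the enzyme's most heavily labeled region. A cleaved complex can drop a sizable piece in detergent while sedimenting almost normally, and the scan would miss that piece entirely. This behavior is sparsely documented, so it needs testing here.

He should run all fractions and the pellet from both digests, beside an undigested control, and detect protein and tritium. Every band that the parent drug suppresses needs identification by mass spectrometry, especially near the top, where ATPase fragments can mingle with other drug-binding proteins.

For each ATPase fragment, he should subtract the competitor signal, divide by the proportion loaded and sum over fractions. The grand total should be checked against undigested enzyme. He should also load a labeled digest of purified enzyme directly on a gel. Labeled bands missing from his pool would suggest loss, though purification can alter cleavage and labeling.

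The mutations should then cover all substantially labeled regions, since several may form one pocket.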